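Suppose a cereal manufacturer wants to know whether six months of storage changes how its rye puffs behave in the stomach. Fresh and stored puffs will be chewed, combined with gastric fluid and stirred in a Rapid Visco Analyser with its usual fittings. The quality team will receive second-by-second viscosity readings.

What could make these readings misleading?

The paddle pulls chewed cereal around the smooth cup, mixing it poorly. Accounts are only passing, so the error's size is unknown.

What gets it mixing?

Three upright plastic baffles, 1 × 1 × 50 mm, spaced evenly around the wall do, leaving roughly 1 mm clearance. Expect spikes, possibly from trapped fragments, whose duration merely hints at disintegration speed.

How should the team choose its cup?

It should interrupt pilots of both products early. If either shows a lump riding the paddle, it should fit baffles, verify mixing and use them throughout.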